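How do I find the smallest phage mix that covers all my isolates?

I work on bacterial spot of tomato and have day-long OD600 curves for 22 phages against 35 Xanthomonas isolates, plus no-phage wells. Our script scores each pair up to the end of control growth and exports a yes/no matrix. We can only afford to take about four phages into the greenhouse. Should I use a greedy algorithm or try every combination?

**Best answer:** Rebuild your matrix from the full 0–24 hours, then try every combination, which is easy with 22 phages. Your script misses any phage that lyses after the control stops growing, and no algorithm can recover coverage entered as "no".

Enter "yes" when infected area divided by same-isolate control area is under 0.8 and beyond control noise. Keep speed, the first time that cumulative ratio dips under 0.8, in another table. Late lysis is documented only narrowly, so plot the pairs that flip to see whether your phages do it.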